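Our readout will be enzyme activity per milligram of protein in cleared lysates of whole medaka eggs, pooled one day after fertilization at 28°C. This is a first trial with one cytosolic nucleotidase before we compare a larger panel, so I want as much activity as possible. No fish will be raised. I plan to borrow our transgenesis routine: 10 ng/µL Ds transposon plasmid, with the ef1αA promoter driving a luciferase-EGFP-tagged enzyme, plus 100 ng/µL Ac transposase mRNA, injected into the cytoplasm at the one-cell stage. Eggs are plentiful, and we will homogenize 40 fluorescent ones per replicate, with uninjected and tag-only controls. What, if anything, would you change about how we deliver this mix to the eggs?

The quantity to maximize is enzyme per milligram of whole-egg protein. Much of that protein comes from yolk and is roughly fixed, so the task is to maximize total expression per egg by one day.

Timing is not an obstacle, since zygotic transcription begins within hours and leaves time for ef1αA-driven expression. Selecting fluorescent eggs removes failed injections, pooling 40 averages out mosaicism, and the controls account for endogenous activity and the tag.

The injection site is less secure. Cytoplasmic injection suits transgenesis because DNA must reach the cells that form the fish and its germ line. Here, expression anywhere in the egg counts, and integration is unnecessary because free plasmid is also transcribed. The small blastodisc accepts only a limited volume, and its cells must keep dividing while carrying both the DNA and an overexpressed enzyme that may deplete nucleotides.

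The yolk can accept a larger volume. It does not itself transcribe DNA, but the yolk syncytial layer that forms over it has large, highly active nuclei that can express plasmid strongly. That expression would be useless for making a line, yet fully recovered in a whole-egg homogenate. Against this, medaka yolk is a compact, membrane-bounded mass, so transfer out of it may be inefficient and fewer eggs may fluoresce. With plentiful eggs and selection by fluorescence, a lower success rate costs little. Yolk delivery could therefore give more activity per selected egg, although the gain is unmeasured and cannot be assumed.

The cytoplasmic routine should thus not be adopted as the only route. In this first trial, inject the same mix at a larger volume into the yolk just beneath the one-cell blastodisc, alongside cytoplasm-injected siblings, with tag-only controls for each. Use whichever route gives more background-subtracted activity per milligram for the panel.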